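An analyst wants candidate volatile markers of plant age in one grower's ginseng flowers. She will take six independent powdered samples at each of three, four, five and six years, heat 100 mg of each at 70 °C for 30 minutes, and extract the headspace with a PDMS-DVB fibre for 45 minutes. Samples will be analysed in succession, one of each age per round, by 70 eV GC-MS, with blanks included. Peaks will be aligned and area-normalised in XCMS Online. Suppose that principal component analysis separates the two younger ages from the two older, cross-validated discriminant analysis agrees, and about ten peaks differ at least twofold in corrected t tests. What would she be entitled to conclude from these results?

Headspace fibre extraction with area normalisation measures each volatile's share of the recovered signal. Normalisation removes overall changes in sensitivity, although an ageing fibre can still affect some compounds more than others.

Such drift could imitate an age effect if younger and older samples were run at different stages of the sequence. Here every round contains all four ages, so gradual drift is shared almost equally. The little that occurs within four consecutive runs could hardly produce repeated twofold differences, and its main effect would be to add scatter within groups. The separation also appears in principal component analysis, which does not use age labels, and is supported by cross-validation and corrected tests.

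She can conclude that, in this grower's flowers, the volatile profiles of three- and four-year-old plants differ from those of five- and six-year-old plants. The ten or so peaks are legitimate candidate markers, differing at least twofold in relative abundance between the two age bands, and she can take them forward for identification by their spectra and retention indices.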